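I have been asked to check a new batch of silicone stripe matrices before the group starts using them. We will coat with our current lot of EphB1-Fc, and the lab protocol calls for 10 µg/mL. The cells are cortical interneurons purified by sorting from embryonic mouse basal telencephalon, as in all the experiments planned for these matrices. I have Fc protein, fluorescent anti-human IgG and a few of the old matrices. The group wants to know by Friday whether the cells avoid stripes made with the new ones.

My first decision is whether the protocol dose will do. It can mislead in a mixed culture where one population is repelled and another might stop on the cue, because stopping can take more protein. If I had to judge striatal neurons too, I would add a fivefold higher coating before calling them unresponsive.

These are purified cortical interneurons, however, and avoidance is the only response anyone needs. There is no second population whose stopping I could miss. The standard dose suits the job, so I will follow the protocol.

1. I will precluster EphB1-Fc at 10 µg/mL with 30 µg/mL fluorescent anti-human IgG.
2. I will prepare Fc alone at the same molarity, also with 30 µg/mL antibody. Both solutions will go through old and new matrices, so that I can recognize any bias introduced by the matrix itself.
3. I will coat for 30 minutes at 37°C and check under fluorescence that the stripes are continuous and sharply edged. Then I will overlay laminin and poly-L-lysine.
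4. I will plate about 750 cells/mm² from one suspension and fix after two days. Plating on Tuesday leaves Friday for counting.
5. I will count somata on and off the stripes and divide each count by the corresponding area. I need to measure those areas afresh, since the new channels may differ slightly in width.
6. I will calculate D_on/(D_on + D_off) from those densities for every coverslip, with 0.5 meaning no preference.

The new matrices pass if their Fc controls sit near 0.5 and their EphB1-Fc coverslips fall clearly below it, about as far as those made with the old set. If only the new ones fail, I will look for leaks or blocked channels. If both sets fail, I will check the protein and the cells before blaming the silicone.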